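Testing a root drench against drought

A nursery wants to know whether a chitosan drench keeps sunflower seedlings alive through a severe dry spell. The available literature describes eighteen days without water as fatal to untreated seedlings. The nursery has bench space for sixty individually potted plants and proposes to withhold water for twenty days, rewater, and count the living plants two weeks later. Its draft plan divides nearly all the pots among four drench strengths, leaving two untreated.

Statements that a stress is fatal often come from range finding, in which a few plants are spread over many exposures. Only one may have experienced the exposure later quoted. Pots, humidity and plant size also vary between sites, so a slightly longer drought can leave as many as half alive without treatment. How often this happens is unknown, and the way to check is to dry untreated plants on your own bench.

Begin by finding n, the number of untreated plants tested under comparable conditions. If all died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). This is 95% for one plant, 45% for five and 10% for thirty. If n is not stated, regard the baseline as unverified.

Next comes the most important decision, which is to size the groups on the assumption that some controls will recover. For 80% power at two-sided 5% significance, each needs about 16p(1 − p)/d² + 2/d plants, where p is the mean of the two survival rates and d is the gap between them. Try several plausible baselines. Distinguishing 80% from 40% requires about 29 per group.

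When space is limited, sacrifice treatments before replication. The nursery should choose one strength and randomly assign thirty pots to it and thirty to control. Six per group is the floor, and detects only very large effects. Fewer controls become defensible once many recent ones have consistently died in the same setup.

Judge the drench against the concurrent controls with Fisher's exact test, and report the counts. A handful of treated survivors beside one or two dead controls cannot show whether it helps. Any conclusion that uses a historical baseline must also hold at that baseline's upper limit.

Finally, examine both groups using injury measures selected in advance, such as root dieback. Fresh leaves prove neither that the drench worked nor that the plant escaped harm.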